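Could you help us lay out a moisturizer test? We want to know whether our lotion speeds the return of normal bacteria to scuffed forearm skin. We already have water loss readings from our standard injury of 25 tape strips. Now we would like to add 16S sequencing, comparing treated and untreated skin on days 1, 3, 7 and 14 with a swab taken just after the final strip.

Before recruiting, find out how deep you can go and still collect bacteria. They live mostly in the outer layers, so your swab after 25 strips may hold little except contaminants, which could obscure any benefit of the lotion. On the upper buttock, the signal disappears at around 15 strips, so 15 suits the wound and 10 the deep baseline. Even there, reports disagree, and forearms must be calibrated afresh.

Run 16S qPCR on separate spots after 0, 5, 10, 15 and 25 strips. Your deep reference is the greatest depth that stays clearly above air-exposed swabs.

On day 0, sample the surface, an intermediate depth and that reference depth from individual patches on one arm. Injure eight patches on the other arm without swabbing first, giving a treated and an untreated patch for every visit. Swab each only once, and include a lotion-only blank.

Finally, compare treatments by their weighted UniFrac distances to the wearer's own surface and deep baselines. Keep both, because regrowth may approach the deeper community.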